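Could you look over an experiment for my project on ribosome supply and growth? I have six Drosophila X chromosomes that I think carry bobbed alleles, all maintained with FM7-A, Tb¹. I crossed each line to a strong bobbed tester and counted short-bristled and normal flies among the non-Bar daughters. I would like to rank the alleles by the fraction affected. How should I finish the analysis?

Counts like yours arise because bristles shorten when a fly has too little rDNA, counting every source in its genome. Your stocks contain an extra source. FM7-A is an X;4 translocation whose rDNA and essential X tip ride on an unmarked fourth chromosome, Ts(4). Non-Bar daughters can inherit it, making a severe allele look mild. I would set these counts aside and proceed as follows.

1. Move each candidate X over FM7c. Outcrossing alone is insufficient, because flies with normal X chromosomes carry Ts(4) unnoticed.
2. Make a recessive fourth-chromosome marker homozygous, choosing one that leaves bristles alone. Flies showing it have lost Ts(4).
3. Keep those steps in order. FM7-A males need Ts(4), so they die when both fourths are replaced, and you cannot assume Mendelian ratios for X or fourth-chromosome markers while that balancer remains.
4. Clean up the tester too if it has FM7-A ancestry.
5. Repeat the tester crosses under matched conditions, and rank the alleles from the new counts.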